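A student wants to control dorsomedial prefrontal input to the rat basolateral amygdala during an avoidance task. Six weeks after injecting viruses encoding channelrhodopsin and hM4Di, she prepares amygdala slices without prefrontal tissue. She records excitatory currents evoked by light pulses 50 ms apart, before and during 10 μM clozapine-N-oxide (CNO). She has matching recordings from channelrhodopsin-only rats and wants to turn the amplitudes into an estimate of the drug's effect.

The usual approach is to expect a receptor to push terminals in the same direction as cell bodies and to express its effect relative to baseline. That expectation is flawed for terminal hM3Dq, which can reduce transmission despite exciting cell bodies. Evidence for that reversal is thin and varies among labs, so hM3Dq users should check evoked currents at their own synapse. This student has hM4Di, which inhibits release as expected in this projection. The ordinary analysis applies and can be derived as follows.

1. A mean evoked current is approximately A = N × p × q, where N counts the stimulated release sites, p is release probability, and q is the current produced by one vesicle.

2. N and q differ among recordings, so each cell must serve as its own reference. Average the first response over five stable baseline minutes to get B, and over the final five drug minutes to get D.

3. If N and q stay constant, they cancel, leaving D/B equal to the fraction of release probability remaining. Percentage change is then 100 × (D − B)/B. Assess it with a two-sided test, accounting for cells from the same rat. A loss of roughly two-thirds is a reasonable expectation here.

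4. Amplitude alone cannot distinguish p from q, but the second pulse helps. Lower initial release leaves more vesicles available, so the second amplitude divided by the first should rise. A uniform postsynaptic reduction would leave that ratio unchanged.

5. Rundown or off-target drug action could also lower D. Confirm that amplitude and ratio stay steady in channelrhodopsin-only cells, and compare drug-free ratios between groups for effects of expression.

If currents fall, ratios rise, and controls hold, she can report ordinary presynaptic inhibition. She can then run the avoidance task, crossing receptor expression with drug treatment and measuring locomotion as usual.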